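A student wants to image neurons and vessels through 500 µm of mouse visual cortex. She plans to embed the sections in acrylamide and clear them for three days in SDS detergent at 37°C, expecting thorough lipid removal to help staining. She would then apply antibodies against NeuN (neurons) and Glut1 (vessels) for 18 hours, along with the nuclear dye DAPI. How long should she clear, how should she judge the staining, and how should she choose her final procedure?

She should begin with two days of clearing.

**1. Why not three, if the aim is to let antibodies in?**

In mouse cortex embedded and cleared this way, the third day leaves 18-hour NeuN and Glut1 labeling shallower. DAPI looks unaffected, so evenly stained nuclei would tell her nothing about the antibodies.

**2. What should she measure?**

The outcome is not uniform across labs, so she needs a comparison with her own reagents. She should clear matched sections for one, two and three days, wash them equally, stain for 18 hours and image the whole thickness at fixed settings. After subtracting background, she should record each antibody's brightness and the depth at which it reaches half its maximum. Both matter, since weak binding can produce a faint, flat profile that resembles deep penetration.

**3. How do those measurements decide the procedure?**

If three days matches or beats the shorter times, she keeps it. If it falls behind, she adopts the best shorter time that leaves the center clear enough to image.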